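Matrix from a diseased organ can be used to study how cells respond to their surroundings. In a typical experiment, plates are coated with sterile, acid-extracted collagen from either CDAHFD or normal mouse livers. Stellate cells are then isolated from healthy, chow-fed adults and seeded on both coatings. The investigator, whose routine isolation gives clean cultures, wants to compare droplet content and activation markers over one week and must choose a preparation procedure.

Use the standard isolation for healthy liver, with ordinary aseptic technique and no antibiotics in the buffers.

A different procedure is needed when the cell donors have themselves eaten CDAHFD for about 9–15 weeks. Such livers can contaminate one preparation after another, probably with bacteria that have crossed from the gut, and they call for antibiotics in all buffers from digestion onward. They also yield fragile, droplet-laden cells with green autofluorescence, which need their own gate. In this experiment, however, the living cells all come from chow-fed animals. The diseased livers contribute only sterile collagen, so neither concern applies.

1. Filter the solutions and sterilize the instruments and perfusion tubing. Open the abdomen without damaging the intestine.
2. Perfuse with EGTA buffer until the liver clears, and follow with the laboratory's established enzyme mixture. Healthy tissue needs only about half the 375 U/mL collagenase I and 2 U/mL dispase used for CDAHFD tissue.
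3. Mince the liver, complete the digestion at 37°C and pass the suspension through a cell strainer.
4. Wash the cells, separate them on Nycodenz and collect the buoyant stellate cell layer.
5. If greater purity is required, sort on blue autofluorescence under 405 nm excitation. This conventional gate suits quiescent cells from normal liver.
6. Count viable cells manually and confirm their identity by staining a sample for desmin.
7. Divide each donor's cells between the two coatings at equal density, using the same routine medium. Keep a cell-free well of each coating, and inspect the plates daily.
8. Measure droplets and activation markers at matching times, treating each donor mouse as one biological replicate.

If bacteria do appear, investigate the reagents, coated plates, equipment and handling in the usual way. Adopting the diseased-liver regimen in advance would expose healthy cells to unnecessarily strong digestion and to antibiotic doses whose effects over a week are unknown.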